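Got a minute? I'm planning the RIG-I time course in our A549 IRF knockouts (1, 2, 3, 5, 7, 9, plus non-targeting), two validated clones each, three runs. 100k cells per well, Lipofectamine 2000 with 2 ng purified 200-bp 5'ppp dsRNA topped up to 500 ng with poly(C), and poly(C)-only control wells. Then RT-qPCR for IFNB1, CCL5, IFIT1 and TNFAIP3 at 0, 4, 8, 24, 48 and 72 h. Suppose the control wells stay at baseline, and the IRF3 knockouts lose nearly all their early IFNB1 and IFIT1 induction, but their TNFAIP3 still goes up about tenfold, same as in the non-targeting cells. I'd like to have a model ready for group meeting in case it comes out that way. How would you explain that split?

Let's draw 5'ppp dsRNA binding RIG-I, RIG-I engaging MAVS, and then a fork. One arm runs through TBK1 and IKKε to IRF3. The other runs through TRAFs and the canonical IKK complex to NF-κB. Now we place the genes. IFNB1 needs an activated IRF at its enhancer, and resting A549 cells have little IRF7 to substitute for IRF3. IFIT1 is induced directly by IRF3 and then by secreted interferon, so the knockout removes both early inputs. TNFAIP3, which encodes A20, is a classic NF-κB target and needs neither.

Before settling on that, we should ask whether the transfection itself could induce TNFAIP3 through stress or another sensor. The lipid and bulk RNA would have to produce most of a tenfold rise, yet our poly(C) wells contain the same lipid and essentially the same RNA mass and stay at baseline. That rules them out as the source.

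Could the dsRNA itself act through another sensor? At 200 bp it is a poor MDA5 ligand, and A549 cells generally respond weakly through TLR3. PKR can bind a duplex this long, but 2 ng of purified, triphosphorylated RNA strongly favours RIG-I. A parallel route supplying most of the TNFAIP3 signal is therefore unlikely.

So the model for group meeting is that signalling branches downstream of MAVS, with IRF3 required for early IFNB1 and IFIT1 and dispensable for NF-κB-driven TNFAIP3. The preserved tenfold rise also tells us that the knockouts still take up and sense the RNA. We would predict that CCL5, which uses both IRF3 and NF-κB, falls substantially, and that IRF9 loss spares early IFNB1 and TNFAIP3 while weakening sustained IFIT1. If asked for a direct test, we would expect RELA loss or IKKβ inhibition to blunt TNFAIP3, and RIG-I or MAVS loss to silence both arms.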